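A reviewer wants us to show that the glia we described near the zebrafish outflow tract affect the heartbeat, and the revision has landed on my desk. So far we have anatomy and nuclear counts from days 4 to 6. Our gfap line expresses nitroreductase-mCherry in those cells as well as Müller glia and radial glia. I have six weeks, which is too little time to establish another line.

I need selective killing, and I may get it from where I put the drug. Metronidazole in the dish would reach every labeled population. Injected into the caudal vein, it passes through the heart before spreading. A whole-body average misses that early exposure, and permeability alone cannot tell me whether the retina gets a damaging dose. Neither is a reason to skip the injection.

First I'll titrate single and daily injections across days 3 to 5 against vehicle, starting with about eight fish per group. At day 6 I'll calculate 1 − treated mean / vehicle mean from background-corrected mCherry. I want the lowest exposure that clearly depletes the heart, with little retinal change.

The reviewer will question sparing, fairly, since support for it is slim. I'll size that comparison as 16 × (standard deviation / smallest important difference)². If those two quantities are equal, I need 16 larvae per group. The retinal confidence interval must exclude unacceptable loss. I'll also examine the brain and confirm the heartbeat effect with laser ablation and a sham group.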